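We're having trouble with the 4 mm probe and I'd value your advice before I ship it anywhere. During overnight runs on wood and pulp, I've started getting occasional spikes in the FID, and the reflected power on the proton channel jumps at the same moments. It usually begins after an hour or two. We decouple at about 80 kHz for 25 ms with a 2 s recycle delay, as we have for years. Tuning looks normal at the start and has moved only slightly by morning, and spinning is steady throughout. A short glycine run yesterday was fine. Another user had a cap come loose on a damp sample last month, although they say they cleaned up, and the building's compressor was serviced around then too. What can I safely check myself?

This sounds like arcing, most likely from residue left around the coil by the spill. Damp or oily air since the compressor service comes next, then a connector or capacitor failing as it warms. A short glycine run could miss all of these. Pause the overnight runs, since repeated arcing causes permanent damage.

1. With RF off, inspect and reseat the proton cable and filter connections, looking for pitting or blackening. Confirm that nobody has changed the power settings.
2. Check the air dryer, filters and traps for water, oil or a bypass left open. The dew point should typically be minus 40 °C or lower.
3. Stop spinning, eject the rotor, turn off the heater, and disconnect and remove the probe. Away from the magnet, take off the shield if the manual allows, and look for residue or dark tracks with a magnifier.
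4. Clean accessible deposits with the manufacturer's approved solvent, usually isopropanol or ethanol, without bending the coil or dismantling the stator. Purge with dry gas overnight before pulsing.
5. Run dry glycine with your full wood parameters for three hours while watching reflected power, and stop at the first jump. If it passes, repeat with well-dried wood in a clean rotor, because damp or salty samples can also provoke arcing.

If the spikes return, try dry nitrogen, then a spare cable and filter, one change at a time. You can also have the facility manager replace the probe with a suitably rated 50 ohm load. Jumps that persist put the fault outside the probe.

Ship it if you see carbon tracks or cracked ceramic, or if it still arcs when clean and dry with the external parts cleared. Include photographs and a spiky FID, and mention the delayed onset so they test it for long enough.

Once it runs cleanly, save in half-hour blocks and cut acquisition to about 15 ms if the FID has decayed by then, which reduces RF heating.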